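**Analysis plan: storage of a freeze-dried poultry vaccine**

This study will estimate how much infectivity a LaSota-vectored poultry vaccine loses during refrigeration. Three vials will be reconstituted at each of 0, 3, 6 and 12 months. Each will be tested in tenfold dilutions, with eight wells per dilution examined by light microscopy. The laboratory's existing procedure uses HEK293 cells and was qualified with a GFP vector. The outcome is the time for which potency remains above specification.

**Assay system.** Potency will be measured on adherent Vero in serum-free VP-SFM. Reporter qualification does not transfer to the product, whose effect on HEK293 may be limited to single rounded cells. The resulting undercount could fail acceptable vials and shorten the assigned shelf life. DF-1 is excluded because infection may be invisible.

**Procedure.** Wells will receive 15,000 cells in glutamine-supplemented medium, replaced the following day by 100 µL of sample dilution with 1 µg/mL TPCK-trypsin. Incubation will be at 37°C, with readings on day 4 and, definitively, day 7. A positive call requires aggregation or monolayer disruption absent from trypsin-treated mocks. Frozen product will serve as the positive control.

**Estimation.** Log10 potency per mL equals x + S + 0.5, with x the negative log10 of the last uniformly positive dilution and S the summed positive proportions from it onward, inclusive. These values will be regressed on storage time.

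**Verification.** Because the preference for Vero has little supporting data, candidate cells and media will first be compared using this product on triplicate plates. The chosen conditions will then remain fixed.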